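What else could change a stain's brightness? Gut organoids glow with the dye calcein, supposedly more when an export pump is weak. But cellular enzymes must first activate the dye, and gut microbes possibly increase those enzymes, giving extra brightness with no loss of pumping. A signal that cells manufacture also reports on the manufacturing.

Exercise.

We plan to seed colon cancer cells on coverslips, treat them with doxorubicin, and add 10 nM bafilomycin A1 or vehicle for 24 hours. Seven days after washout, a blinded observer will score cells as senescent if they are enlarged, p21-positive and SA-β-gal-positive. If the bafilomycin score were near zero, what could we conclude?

Solution. One compulsory criterion needs an enzyme within the treatment's reach, so it can fail independently of the state being scored. Lysosomal β-galactosidase corresponds to the dye-activating enzymes, and bafilomycin to the microbes, though here the signal falls. This pulse leaves staining almost absent a week later, probably by lasting enzyme disruption, in otherwise senescent-looking cells. A near-zero score therefore cannot show that senescent cells were lost.

Drop SA-β-gal from the definition, however many markers accompany it. Score enlarged, p21-positive cells that remain negative after 24 hours of EdU, and use propidium iodide on parallel dishes to count cells above 4C. A real loss should reduce these numbers per dish.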